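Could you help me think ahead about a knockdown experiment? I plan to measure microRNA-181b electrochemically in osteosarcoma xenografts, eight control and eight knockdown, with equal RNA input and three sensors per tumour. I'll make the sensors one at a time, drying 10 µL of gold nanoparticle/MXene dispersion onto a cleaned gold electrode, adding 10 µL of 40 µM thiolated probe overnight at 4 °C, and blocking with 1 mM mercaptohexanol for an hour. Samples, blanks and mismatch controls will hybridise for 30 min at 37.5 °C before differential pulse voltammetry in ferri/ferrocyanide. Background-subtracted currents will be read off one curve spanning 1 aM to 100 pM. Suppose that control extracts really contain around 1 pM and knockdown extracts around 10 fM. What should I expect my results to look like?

Captured microRNA adds negative charge and bulk to the electrode, hindering ferri/ferrocyanide and lowering the peak current. Over a wide calibration range, this change is usually approximately linear in log concentration. The curve covers eight decades, and 1 pM and 10 fM lie well inside it, two decades apart. The groups should therefore differ by about a quarter of the calibrated signal span.

The main concern is that separately coated sensors differ in area and probe loading, which a shared curve converts into concentration error. As a rough illustration, if current falls by half across the curve, the group difference is about 12% of the blank current. Sensor scatter of 3–5% of that current becomes about 2–3% after averaging three sensors, and contributes only about 1–1.5% uncertainty to the difference between groups of eight. Scatter would need to approach 20% to obscure the effect, which is unlikely with fixed volumes, one dispersion and probe in large excess. Fabrication differences also have no reason to favour either group when sensors are allocated across both.

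The results should show a clear knockdown. Control extracts should give lower raw peaks and larger changes from background, while knockdown extracts should give peaks nearer the blank but still distinguishable from it. Estimates should centre near 1 pM and 10 fM, with individual tumours scattering by roughly severalfold because the logarithmic curve magnifies small current errors. Compared on a log scale, the groups should show little or no overlap and a reduction of roughly a hundredfold.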